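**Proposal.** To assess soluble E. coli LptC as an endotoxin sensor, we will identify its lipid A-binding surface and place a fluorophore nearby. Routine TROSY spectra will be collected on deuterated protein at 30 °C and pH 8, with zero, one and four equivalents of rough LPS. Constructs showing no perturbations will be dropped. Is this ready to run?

**Review.** The rejection rule assumes that an added lipid is an available lipid. When a ligand has little hydrophilic material to carry it into water, silence may reflect poor delivery rather than poor recognition.

Rough LPS, lacking O-antigen, invites that error, and you could discard a usable sensor. Limited experience with E. coli transport proteins indicates that it can appear inactive even in detergent.

Before running this, substitute purified smooth LPS, which carries lipid A in a better-dispersed form. Specify a detergent-free titration from 0.1 to about 0.8 mg/mL, and accept small, clustered shifts without saturation as a positive. Include an intensity check before each increase, as unrelated proteins can lose entire domains from the spectrum at 0.2–0.5 mg/mL, probably by sticking to micelles. Drop no construct on a rough-LPS result alone.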